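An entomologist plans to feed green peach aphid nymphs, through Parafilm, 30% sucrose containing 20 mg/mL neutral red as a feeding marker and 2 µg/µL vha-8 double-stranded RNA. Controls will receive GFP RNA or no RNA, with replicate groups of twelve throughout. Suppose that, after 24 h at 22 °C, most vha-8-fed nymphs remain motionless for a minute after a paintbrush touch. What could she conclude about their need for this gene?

A paintbrush test tells you only whether a nymph can move, so poisoning, starvation and loss of V-ATPase function all look alike. What worries me is the marker. At 20 mg/mL, neutral red is 2%, or roughly 70 mM, around a hundred times a typical vital-staining concentration. It is a weak base that accumulates in acidic compartments and disrupts them at high doses. This much is likely to poison the nymphs or deter feeding within a day, so you could see the same stillness if vha-8 were entirely dispensable.

The dye also outnumbers RNA phosphates roughly tenfold and could complex or precipitate the RNA, so a red aphid need not have received a useful dose.

She could therefore conclude nothing yet about their need for vha-8. I would expect the GFP and no-RNA groups to be largely motionless too, since they get the same dye. If they stayed active, that would suggest a vha-8-specific effect, though in dye-stressed animals. She should titrate the marker, starting near 0.2 mg/mL, against a dye-free diet, then repeat at a harmless concentration and confirm transcript knockdown in live nymphs.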